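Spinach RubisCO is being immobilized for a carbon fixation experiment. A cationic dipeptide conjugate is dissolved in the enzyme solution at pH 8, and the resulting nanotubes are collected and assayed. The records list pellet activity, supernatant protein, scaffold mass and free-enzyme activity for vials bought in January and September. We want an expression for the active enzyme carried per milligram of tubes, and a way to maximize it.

Load RubisCO onto tubes that have already been assembled and separated from leftover monomer. The reason follows from what determines a pellet's activity.

Let E be the enzyme mass added, s its free specific activity, b the fraction captured, and f the fraction of activity that captured enzyme retains. Total pellet activity is A = sEbf. A matched free control gives sE, so for scaffold mass M:

Recovery = A/(sE) = bf.

Active loading = A/(sM) = Ebf/M.

Growing tubes around the enzyme aims to raise b. Yet RubisCO binds finished tubes readily, while free monomer lowers f. Expect that route to cost roughly tenfold in active loading.

Now let C be total peptide concentration and a the fraction already assembled. The enzyme initially meets monomer at C(1 − a). Storage can raise a unpredictably, so January's vial may beat September's despite identical chemistry. Deliberate assembly raises a, and discarding the supernatant removes most remaining monomer. This gives the procedure.

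1. Compare enzyme alone, with fresh monomer, and with isolated tubes at matched C, because few peptides have been examined and the mechanism is unsettled. Inspect disagreeing vials by electron microscopy.
2. Keep a cationic scaffold, since RubisCO is negative at pH 8, though some will still fail.
3. Briefly sonicate 10–20 mM peptide in compatible, enzyme-free buffer, and allow three days at room temperature.
4. Sediment for one hour at about 400,000 g and 4 °C, then replace the supernatant with fresh buffer.
5. Titrate RubisCO against about 0.8 mg/mL tubes. Expect full binding up to about 1 mg/mL and precipitation above 2 mg/mL. At low loads, 1 mg/mL serum albumin is worth trying, though its known benefit is on fibers.
6. After 16–20 hours at 4 °C, pellet, resuspend and measure A.
7. Check the supernatant. If it lacks protein and activity, b is near one, so poor recovery implicates f through inhibition, inaccessible sites or precipitation. Sediment after five minutes at 8,000 g suggests the last.
8. Confirm that A withstands washing in up to 300 mM salt and holds across independent batches.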